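A psychologist would naturally assume that renewing a mood renews its influence on decisions. Yet clips shown before successive blocks of choices can shift mood ratings every time while affecting the choices less and less. The cause has not been identified.

Repeating a social stress test produces a comparable surprise. Heart rate and reported stress rise again, but rumination may not, possibly because the ordeal is no longer new. In neither case does the shrinking outcome mean that the procedure was delivered badly.

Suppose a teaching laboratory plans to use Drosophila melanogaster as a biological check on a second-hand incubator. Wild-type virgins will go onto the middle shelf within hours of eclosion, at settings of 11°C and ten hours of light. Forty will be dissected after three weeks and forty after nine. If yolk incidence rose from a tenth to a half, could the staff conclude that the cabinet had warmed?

This check reads the strength of a stimulus from subjects that have long been exposed to it. Because responses tend to decline with exposure, probably by adaptation, a weaker response need not mean a weaker stimulus. The cold corresponds to the clips and the stress test, and arrest to the changes in choice and rumination. The flies would exaggerate any sign of warming, and a sound incubator might be condemned.

The supposed result is what steady cold produces. Yolk develops in roughly half of these females within one to two weeks, becomes rarest near three, and returns in about half by six to nine with no rewarming. Neither early nor late yolk alone shows a fault.

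The staff should judge the cabinet with an independent temperature logger. To use flies as well, they should first locate their strain's temporary arrest in a verified incubator, scoring forty females at weeks 0, 1, 2, 3, 4, 6 and 9. Each later check should use a fresh cohort dissected at that minimum.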